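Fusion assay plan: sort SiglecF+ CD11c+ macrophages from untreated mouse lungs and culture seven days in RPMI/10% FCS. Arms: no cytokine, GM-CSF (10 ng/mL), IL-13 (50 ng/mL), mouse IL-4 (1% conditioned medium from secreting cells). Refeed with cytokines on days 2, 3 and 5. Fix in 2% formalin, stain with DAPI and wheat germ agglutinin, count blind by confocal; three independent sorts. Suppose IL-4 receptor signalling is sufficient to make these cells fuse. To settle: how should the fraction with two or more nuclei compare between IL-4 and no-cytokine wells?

The fraction with two or more nuclei should be clearly higher in the IL-4 wells than in the no-cytokine wells. Untreated cells should stay mostly mononuclear, with a small background of binucleate cells, while IL-4 should give more binucleate cells and some larger ones with three or more nuclei. The premise predicts the direction, but not an exact fold change.

Alveolar macrophages express the IL-4 receptor, and signalling through IL-4Rα and STAT6 induces the adhesion and fusion machinery, including E-cadherin and DC-STAMP. Fusion develops over a few days, so seven days gives it enough time.

Is 1% conditioned medium enough IL-4? It would fall short only if the stock were unusually weak or had lost its activity. Lines used to make IL-4 supernatant typically yield, very roughly, hundreds of ng/mL or more, so a hundredfold dilution should leave at least a few ng/mL. The receptor responds at around 1 ng/mL and below, which is why such supernatants are routinely used at about this dilution. It is mouse IL-4 on mouse cells, and refeeding on days 2, 3 and 5 replaces what is consumed. Nothing here suggests a bad batch. The IL-13 arm also stimulates IL-4Rα at a defined, generous dose, independently of the supernatant, so a dead preparation would probably show up as fusion with IL-13 alone. I'll keep the 1% as planned.

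For scoring, wheat germ agglutinin will outline each cell, so I can count the DAPI-stained nuclei within one boundary and separate multinucleated cells from close neighbours. I'll calculate the percentage of cells with two or more nuclei in each arm and compare IL-4 with no cytokine within each sort, treating the three sorts as the replicates. I expect IL-4 to come out higher in all three.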